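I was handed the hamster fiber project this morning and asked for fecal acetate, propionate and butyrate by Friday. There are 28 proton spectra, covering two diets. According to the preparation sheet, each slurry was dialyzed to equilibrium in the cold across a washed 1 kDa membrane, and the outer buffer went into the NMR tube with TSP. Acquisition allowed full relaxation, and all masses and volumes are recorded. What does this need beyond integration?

My first thought with feces is whether anything lies underneath the peaks. Centrifuged fecal water and Bligh–Dyer extracts can carry a broad hump at 1–5 ppm, probably from leftover macromolecules. It adds a different area to each sample's integrals, however sharp TSP looks. With those preparations I might need ultrafiltration, or local-minimum subtraction tuned against filtered aliquots.

But the material in these tubes had to cross a 1 kDa membrane. Proteins and large polysaccharides stayed with the slurry, so the source of that hump is already gone. Subtracting local minima would gain me nothing and could shave real peaks.

I'll process them normally, with phasing, routine baseline adjustment and my usual glance at the overlay. Then I'll integrate a resolved signal for each acid and calculate concentration as TSP concentration × (acid area/TSP area) × (9/protons in that signal). I'll convert to amount per gram using the tube dilution, the total liquid volume on both sides of the membrane and the fecal mass. After that I can compare the diets.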